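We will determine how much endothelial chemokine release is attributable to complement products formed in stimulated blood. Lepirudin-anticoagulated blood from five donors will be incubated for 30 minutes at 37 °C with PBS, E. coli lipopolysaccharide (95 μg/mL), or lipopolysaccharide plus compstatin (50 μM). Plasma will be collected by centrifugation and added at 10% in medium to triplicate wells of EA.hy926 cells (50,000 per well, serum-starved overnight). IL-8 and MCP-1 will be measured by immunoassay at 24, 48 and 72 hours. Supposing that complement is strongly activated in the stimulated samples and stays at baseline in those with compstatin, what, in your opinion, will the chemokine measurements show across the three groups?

I'll begin with what actually reaches the endothelial cells. Transferring plasma isolates the effect of blood-derived mediators only if the original stimulus stays behind or cannot act on the recipient cells. That can work for particles that pellet. Soluble LPS largely remains in plasma, and EA.hy926 cells respond to it through TLR4.

A tenfold dilution of 95 µg/mL gives a nominal 9.5 µg/mL in the wells, whereas roughly 10 to 100 ng/mL is usually enough for strong endothelial chemokine induction. Could the blood remove enough? Cells bind some LPS and lipoproteins neutralise some, but even a 99% loss would leave about 95 ng/mL. The plasma also supplies soluble CD14 and LPS-binding protein, which these cells need to respond efficiently. Compstatin blocks C3 cleavage and leaves this route open.

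I then wonder whether complement could add a visible increment. It might add a little, but C3a and C5a are rapidly converted to less active desArg forms, soluble C5b-9 is a comparatively weak stimulus, and everything is diluted tenfold. Thirty minutes also allows little new cytokine synthesis in the blood. Against a probably near-maximal LPS response accumulating over days, I expect that contribution to be small.

My prediction is that IL-8 and MCP-1 will be lowest with PBS plasma, drifting upward with time, and strongly and similarly raised in both LPS groups at all three time points. Compstatin will make little or no difference despite suppressing complement, and that would not show that complement products are inactive. To measure their contribution, I would block TLR4 on the endothelial cells in every group, verifying the block with control plasma spiked with LPS at transfer. Alternatively, I would activate the blood with a removable particle such as washed, endotoxin-free zymosan, with and without compstatin.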